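Seeing surface staining fade, you might conclude that cultured human T cells are losing the receptor TIM-3. Their total TIM-3 can actually be rising. Older cultures hold much of it inside, where antibodies applied to intact cells cannot go.

Likewise, a dissolved radical that should boost magnetic resonance signals from fungal walls can do nothing, however long the fungus soaks. Grinding the two together works, probably by bringing the radical close to tightly packed polymers. In each case, a weak response can reflect how little contact the reagent makes.

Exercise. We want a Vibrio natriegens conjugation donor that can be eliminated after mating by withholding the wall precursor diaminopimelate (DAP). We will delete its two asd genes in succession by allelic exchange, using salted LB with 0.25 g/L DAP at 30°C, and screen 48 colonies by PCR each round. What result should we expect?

Solution. The design swaps internal production for an external supply. Abundance in the medium counts for little if a barrier separates a molecule from where it acts. Like the antibody and the radical, DAP has somewhere to reach, here the cytoplasm. Expect the first deletion to succeed, because the remaining isozyme suffices, and the second to yield no mutants, which is easily mistaken for poor recombination.

Analogy alone cannot give that prediction. It is a particular finding, from one strain background, that added DAP apparently fails to rescue V. natriegens, possibly because it isn't imported. Breaking cells open would defeat our purpose. Instead, introduce a tightly regulated asd1 copy on a compatible helper lacking the deletion's homology arms, and keep it expressed while deleting asd2 last. This should permit the double deletion, which you confirm by flanking PCR and sequencing. Then shut the copy off and compare growth across DAP concentrations, with lysine, threonine and methionine present. Pursue the helper-free donor only if DAP sustains growth.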